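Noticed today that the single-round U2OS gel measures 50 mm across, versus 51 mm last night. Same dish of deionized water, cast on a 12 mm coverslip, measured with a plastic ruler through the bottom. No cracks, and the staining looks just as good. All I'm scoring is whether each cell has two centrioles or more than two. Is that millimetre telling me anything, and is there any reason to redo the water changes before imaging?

No, that millimetre isn't telling you anything, and there's no need to redo the water changes. It's a 2% difference, about what you'd expect from reading a ruler through a dish, and it takes you from 4.25x to roughly 4.2x. Even if the shrinkage were real, it wouldn't affect a centriole count.

Go ahead and image. Blot off the excess water, mount the gel cell side down on poly-L-lysine-coated glass to stop it drifting, and keep it covered so it doesn't dry. Take z-stacks through the whole cell so you catch centrioles lying above one another or away from the main pair. Bear in mind that normal cells have four from S phase onwards, counting procentrioles, if you're using more than two to mean amplification.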